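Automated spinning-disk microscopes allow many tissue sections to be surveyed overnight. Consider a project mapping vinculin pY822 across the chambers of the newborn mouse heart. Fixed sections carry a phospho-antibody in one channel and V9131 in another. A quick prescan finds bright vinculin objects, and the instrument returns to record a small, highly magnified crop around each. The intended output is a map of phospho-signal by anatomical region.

The channel that guides acquisition determines what can ever be measured. Here it must be changed, because the total vinculin monoclonals V9131 and V4505 label adhesions while missing the cytoplasmic puncta that hold most pY822 in developing mouse myocardium. Epitope concealment through altered folding is a possible, unconfirmed cause. Crops centered on vinculin can omit these puncta, and no later analysis will recover them.

Drive the prescan with alpha-actinin instead, and record complete cardiomyocytes as single optical sections. Include N-cadherin to locate junctions. Derive detection thresholds from negative controls, subtract background, and map mean pY822 over all the myocyte area in each region. Express localization as the junctional mean divided by the cytoplasmic mean. Disable any filter that requires colocalization with vinculin, and do not export pixel ratios as percent phosphorylation.

Load newborn Y822F sections in the same run, since specific puncta should be absent from them. Where the mutant is unavailable, phosphatase-treated sections and an independent phospho-antibody give weaker support.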